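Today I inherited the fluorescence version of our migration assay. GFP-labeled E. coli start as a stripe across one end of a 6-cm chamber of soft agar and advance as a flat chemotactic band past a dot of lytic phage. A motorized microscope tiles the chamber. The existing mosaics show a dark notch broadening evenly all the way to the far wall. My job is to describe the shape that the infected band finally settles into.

I should move this assay to a 24-cm plate, overlay mineral oil, and record for about two days. The dark notch holds attractant that nobody has eaten, so even a flat band can bend into it from both sides and reconnect, carrying a slim infection onward. Our chamber may simply end too soon to show that.

I'll subtract successive mosaics to pick out the moving edge and measure the break there. I can call the shape settled when that width holds constant and the infection travels at the band's speed.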